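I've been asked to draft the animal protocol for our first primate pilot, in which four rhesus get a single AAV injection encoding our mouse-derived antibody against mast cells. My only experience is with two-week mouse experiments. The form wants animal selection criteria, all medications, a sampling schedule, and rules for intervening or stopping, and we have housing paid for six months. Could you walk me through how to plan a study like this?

Plan with your primate veterinarian around two risks: expression cannot be switched off, and the antibody could trigger anaphylaxis. Confirm rhesus binding, exclude mast cell activation in vitro, and ideally test purified antibody first.

Select healthy, pathogen-screened adults without capsid-neutralizing antibodies, screening about twelve. Keep the mouse variable domains on rhesus IgG1-LS, in intramuscular AAV9 with miR-142 target sites. Such chimeras can last months without immunosuppression, which could itself alter mast cells, though your pilot must confirm durability. List sedatives, analgesics, antihistamines, emergency epinephrine, fluids, euthanasia solution and contingency immunosuppression (commonly prednisolone, 1 mg/kg/day).

Dose one animal two to four weeks ahead. Bleed twice at baseline, on days 1, 3 and 7, weekly through week 8, then monthly for blood counts, chemistry, tryptase, antibody and anti-drug antibodies. Biopsy skin at baseline and weeks 4 and 12, with necropsy by week 20 to fit housing.

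Consider immunosuppression or rhesusizing only if anti-drug antibodies rise while drug levels collapse and mast cells return. Pause dosing for anaphylaxis or ALT above three times baseline. Euthanize for unrelievable distress or 20% weight loss.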